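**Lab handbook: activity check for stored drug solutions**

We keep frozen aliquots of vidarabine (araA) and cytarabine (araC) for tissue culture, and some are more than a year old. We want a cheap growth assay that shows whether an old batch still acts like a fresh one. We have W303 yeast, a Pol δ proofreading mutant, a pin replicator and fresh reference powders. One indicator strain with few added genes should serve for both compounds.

1. **Equip the mutant and its parent with human adenosine kinase (ADK) and deoxycytidine kinase (DCK).** This matters most, because yeast adds the first phosphate to these drugs so poorly that good stock can look dead. Integrate both at LEU2, using the TEF1 promoter and CYC1 terminator for ADK and the ADH1 promoter and terminator for DCK. Avoid copying the transporter-and-kinase layout of labelling strains. DCK is relatively poor at activating araA, and the yeast adenosine kinase gives no useful sensitivity.

2. **Prepare defined agar without thiamine, adenine, uracil and leucine.** Cells take up enough drug on this medium without a foreign transporter. Repair ade2 and ura3 where needed so that they can grow. Check the nitrogen base, since standard formulations contain thiamine. Omitting it may derepress transporters, but that explanation is unconfirmed.

3. **Titrate fresh drug, starting around 10–20 μM.** Pin threefold dilutions of the engineered mutant, engineered parent and a kinase-free control, and follow them for five days. Choose a dose that inhibits only the engineered mutant. The starting range comes from strains that also carry hENT1 and thymidine kinase, so ours may differ.

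4. **Blot for ADK and DCK in both engineered strains.** Unequal amounts could create a growth difference unrelated to proofreading.

5. **Include a gemcitabine plate.** The engineered mutant and parent should be inhibited about equally, which argues against the indicator simply being sensitive to everything.

6. **Compare old and fresh solutions at several doses around the chosen one.** A batch that repeatedly needs more drug for the same inhibition has probably lost activity. Treat this as a rough check, and use HPLC when concentration matters.

7. **Revalidate after any change.** The pair suffices in W303, but native uptake may not suffice in rich medium or for other analogues. Retain both kinases, as their separate roles are inferred from substrate preferences. If fresh drug acts weakly despite good blots, add the transporter hENT1.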